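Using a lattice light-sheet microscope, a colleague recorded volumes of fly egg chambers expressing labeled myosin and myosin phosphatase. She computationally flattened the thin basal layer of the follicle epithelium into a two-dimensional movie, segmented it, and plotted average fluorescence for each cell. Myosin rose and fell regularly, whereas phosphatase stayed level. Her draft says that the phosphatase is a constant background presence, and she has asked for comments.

The conclusion is premature. Phosphatase can gather at the myosin patch at the expense of the surrounding basal layer, and a cell average cancels those changes on any microscope. She should place a small square on each cell's brightest medial patch, chosen from time-averaged myosin alone, and keep it fixed relative to the centroid. After correcting bleaching, she should cross-correlate the two channels there and compare with the whole-cell traces. Local oscillation with a level total suggests redistribution. Merely trimming the cell edges would leave most of the cancellation in place.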